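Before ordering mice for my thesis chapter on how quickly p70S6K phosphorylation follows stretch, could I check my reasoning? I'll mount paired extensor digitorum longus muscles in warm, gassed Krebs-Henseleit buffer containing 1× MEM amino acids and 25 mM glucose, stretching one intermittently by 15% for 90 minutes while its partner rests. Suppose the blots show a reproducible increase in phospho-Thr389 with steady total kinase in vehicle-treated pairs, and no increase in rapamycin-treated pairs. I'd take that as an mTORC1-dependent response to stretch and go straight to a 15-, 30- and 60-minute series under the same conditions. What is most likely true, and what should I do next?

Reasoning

Does the result support the reading? Thr389 is an mTORC1 site. Total kinase is steady, and rapamycin removes the increase. Rapamycin also lowers basal phosphorylation, so I can say the response needs mTORC1, though not how stretch reaches it. That matches your claim.

Could the muscles be changing their own conditions? They consume oxygen, and a thick muscle can develop a hypoxic core. But mouse extensor digitorum longus is thin, and the buffer is gassed. Energy stress also tends to suppress mTORC1, so it is a poor explanation for an increase. Could they exhaust their nutrients? That seems very unlikely with such small muscles in this much glucose and amino acid. Shorter incubations make both concerns smaller.

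What about substances released by the stretched muscle? They would be heavily diluted. If they reached the partner in a shared bath, they would more likely shrink the difference than create it. Local signalling within the stretched muscle would still be a response to stretch.

Could the medium be driving the signal? Amino acids support mTORC1 activity, but both partners get the same supply. Could the baseline drift after dissection? Yes, as the tissue recovers from handling and loses its circulating hormones. Your design already handles this, because each stretched muscle has a resting partner incubated for the same time.

Does a response at 90 minutes guarantee one at 15? No. It may build gradually, and a flat early point would be useful information about onset.

I think this is very likely a real, mTORC1-dependent response to stretch. Order the mice and run the 15, 30 and 60 minute series under the same conditions, with the paired design you already have.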